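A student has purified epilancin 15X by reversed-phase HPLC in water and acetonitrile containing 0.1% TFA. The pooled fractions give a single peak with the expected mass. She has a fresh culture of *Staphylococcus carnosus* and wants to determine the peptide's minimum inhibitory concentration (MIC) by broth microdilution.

**1. Most people would dry the fractions and dissolve the powder in water. What goes wrong?**

Drying removes free TFA, but trifluoroacetate stays paired with the peptide's basic residues. This can raise the MIC markedly, even when there is too little trifluoroacetate to affect bacteria directly. Neither drying again from water nor correcting for salt weight removes it.

**2. How should she prepare her stock?**

She should lyophilize the fractions, dissolve the solid in 2 mM HCl, freeze it in liquid nitrogen and lyophilize it overnight. She needs at least three rounds with HCl, which drives off volatile TFA and leaves the chloride salt. Much stronger acid can damage dehydroamino acids. Only then should she add sterile water and measure the concentration.

**3. How can she tell whether it worked?**

Fluorine NMR or ion chromatography shows removal, whereas mass spectrometry confirms only that the peptide is intact. The size and mechanism of the MIC shift are not established, so she could assay reserved, untreated peptide alongside at equal molarity, with replicates.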